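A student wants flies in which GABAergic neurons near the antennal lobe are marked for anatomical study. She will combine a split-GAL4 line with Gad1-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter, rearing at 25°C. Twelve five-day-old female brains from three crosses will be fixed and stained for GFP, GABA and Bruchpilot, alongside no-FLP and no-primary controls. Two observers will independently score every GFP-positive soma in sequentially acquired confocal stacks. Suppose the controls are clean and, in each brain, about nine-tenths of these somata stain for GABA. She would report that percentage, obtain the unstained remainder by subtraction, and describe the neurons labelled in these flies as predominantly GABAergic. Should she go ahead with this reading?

Excision of a stop cassette is permanent, so this reporter records a cell's history. If Gad1-LexA was briefly active in a precursor or young neuron, an adult cell could express GFP under the split-GAL4 without being GABAergic. Leaky FLP expression could do the same, and the no-FLP control would look clean in either case. That would matter if she inferred transmitter identity from GFP alone. Here she checks every labelled soma for GABA in the adult, so such cells should simply fall among the unstained tenth.

The next question is whether the staining could overcount positives. The no-primary control does not test the primary antibody's specificity, and tightly packed somata can appear to share a neighbour's signal. However, GABA staining is well suited to these cell bodies, confocal sections can resolve them, and sequential acquisition limits bleed-through from GFP. Cross-reactivity or GABA uptake would have to be extensive, and coincide with an independent Gad1-based selection, to turn a true minority into nine-tenths in every brain. That seems unlikely.

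Obtaining the remainder by subtraction is sound because each GFP-positive soma is scored as either stained or unstained, within the same set of cells. Poor antibody penetration or low GABA content could place some GABAergic neurons in that remainder, but this would understate her majority, and she is not assigning those cells another transmitter.

Finally, incomplete recombination may leave some driver-positive neurons unmarked, and the intersection deliberately enriches for GABAergic cells. Her percentage therefore need not describe the whole split-GAL4 pattern. She is describing only the neurons labelled in these flies, which is exactly the population she counted.

She should go ahead with the reading as planned. Given those results, I am confident that the risk of being wrong in calling these neurons predominantly GABAergic is small.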